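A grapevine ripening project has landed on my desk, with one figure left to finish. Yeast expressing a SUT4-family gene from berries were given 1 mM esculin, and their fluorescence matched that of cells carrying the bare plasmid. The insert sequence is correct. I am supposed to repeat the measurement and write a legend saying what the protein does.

My default would be an identical repeat, but 1 mM can leave a working low-affinity carrier invisible every time. Too few carriers are occupied. I will borrow the potato SUT4 conditions, 8 mM esculin at pH 5, for both strains. Any gain over the bare plasmid must shrink more with 20 mM sucrose than with glucose or sorbitol before I trust it. Success varies among labs, so I will also run 1, 2 and 4 mM. If nothing emerges, I need radiolabelled sucrose data before writing that legend.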